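Working rules preserve the quirks of the cases on which they were calibrated. Sex can be read from X-chromosome sequencing coverage relative to other chromosomes. In sheep mapped to the Oar_v4.0 assembly, the ratio runs low, possibly because sequence is missing, so typical females fall short of the human threshold.

Guide placement for RNA editors is similar. Some remove a methyl mark at a distance from the guide, but inactive LwaCas13a carrying only the ALKBH5 catalytic domain appears to need a guide overlapping the mark, perhaps owing to weak RNA binding. In each case, an inherited range misses the new system's real one.

**Exercise**

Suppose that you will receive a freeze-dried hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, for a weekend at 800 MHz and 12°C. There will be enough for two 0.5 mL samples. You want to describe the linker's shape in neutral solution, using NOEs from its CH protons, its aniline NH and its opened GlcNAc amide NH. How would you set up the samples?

**Solution**

Both NH protons must be visible within one working range, and a range estimated from other molecules will reflect their chemistry. Generic exchange rates stand where the human threshold and the other editors' reach stood, while the linker is the unfamiliar case. The resemblance is one of logic, so it can't tell us the direction of error. As it happens, the predicted pH of 7.5 to 8 is too low, and could cost you weak contacts. Protonation probably keeps the aniline exchanging in mild base, while the amide survives better than predicted.

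The reported optimum for this one compound is pH 9.4, beyond the supposed amide limit of 9. Make both samples in 95% H2O and 5% D2O. Hold one at pH 6, and titrate the other from 6 to about 10 at 12°C, taking 1D spectra at finer intervals above 8.5. Run the NOESY where the weaker linker NH is best.

Unlike moving a threshold, moving the pH could alter the thing being measured. Assign proton and carbon shifts in both samples, and report the shape as that in neutral solution only if they essentially coincide.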